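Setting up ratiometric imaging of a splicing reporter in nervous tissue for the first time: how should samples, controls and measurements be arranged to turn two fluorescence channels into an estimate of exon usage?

Collect reporter tissue from about five animals per group, plus reporter-negative tissue for autofluorescence and single-color samples for bleed-through. Ideally, add constructs locked into each splice outcome to calibrate brightness. Process everything together and image sequentially at matched depth, with fixed settings and no saturation.

Outline cell bodies using an independent marker, subtract background, correct bleed-through and divide each channel by its locked control's brightness, normalized for expression. Then calculate inclusion signal over the sum of both signals per cell, excluding cells near background in both. Use animals as your replicates. Keep any terminal measurements separate, since even soluble reporters may favor the dominant exon more there.

Check the estimate against RT-PCR of reporter and endogenous transcripts. Without calibration, report it as a relative index, since the proteins mature and decay differently. A color-swapped reporter tests for that bias and calibrates it: within each compartment, the geometric mean of the two constructs' inclusion-to-exclusion ratios cancels the color difference.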